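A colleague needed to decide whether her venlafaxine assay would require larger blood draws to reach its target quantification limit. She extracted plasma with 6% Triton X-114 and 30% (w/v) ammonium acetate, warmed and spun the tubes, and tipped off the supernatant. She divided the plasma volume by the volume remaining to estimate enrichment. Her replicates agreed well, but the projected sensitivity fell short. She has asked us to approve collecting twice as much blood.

The request should wait, because the volume behind it may include more than extract. With this much ammonium acetate, the surfactant can form a middle band, and tipping the tube leaves both that band and a salty aqueous layer below it. Close replicates cannot exclude an error that every tube shares.

She should prepare a fresh tube and count the layers, since their order needs confirming in her own system. If there are three, she should decant the first, reach the bottom with a microsyringe, and gently remove the lower liquid. She can then measure the surfactant alone, before adding any solvent.

Theoretical enrichment is the plasma volume divided by this surfactant volume, Vs. Her denominator would have been Vs + Vlower, making her estimate too small by a factor of 1 + Vlower/Vs. She must measure the lower volume, as there is no standard correction.

She should then redo the projection, allowing for recovery and solvent dilution, and verify it with low-level spikes. Trying 10% salt is also worthwhile, because 30% can reduce recovery. The extra blood may prove unnecessary.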